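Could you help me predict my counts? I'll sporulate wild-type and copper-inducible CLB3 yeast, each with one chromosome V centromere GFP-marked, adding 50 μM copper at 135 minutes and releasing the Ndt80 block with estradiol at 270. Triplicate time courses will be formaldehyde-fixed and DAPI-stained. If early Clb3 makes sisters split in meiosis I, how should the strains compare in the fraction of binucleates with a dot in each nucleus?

The CLB3 strain should have a much higher fraction of binucleates with a dot in each nucleus, while wild type should stay near zero, roughly a few percent at most. With one homolog marked, normal meiosis I carries both labelled sisters into the same nucleus, whereas premature segregation puts one in each.

Could meiosis II cells be miscounted here? Normal second divisions produce four DAPI masses, and even if a cell still looks binucleate as its sisters part, both dots lie within the same mass. That cannot mimic your pattern. Score at least 100 binucleates per replicate near their peak, when the Ndt80 release has them well synchronized.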